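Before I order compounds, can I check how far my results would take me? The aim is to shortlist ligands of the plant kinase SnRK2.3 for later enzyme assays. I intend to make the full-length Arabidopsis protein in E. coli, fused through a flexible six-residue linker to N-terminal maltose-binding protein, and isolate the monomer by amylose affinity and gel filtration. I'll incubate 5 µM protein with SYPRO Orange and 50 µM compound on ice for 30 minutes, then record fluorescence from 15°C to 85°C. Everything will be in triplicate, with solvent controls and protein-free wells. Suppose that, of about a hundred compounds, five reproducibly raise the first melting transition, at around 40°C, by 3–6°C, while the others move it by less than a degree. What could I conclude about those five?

The largest extra ingredient in your wells is the maltose-binding protein, which also unfolds and binds dye. It could mislead you if its transition overlapped the kinase's or if the two domains unfolded together. However, it normally melts at roughly 55–60°C, well above your first transition, and a flexible linker should leave the domains largely independent. Maltose from the amylose elution should mostly be removed by gel filtration, and any remainder would push the tag's transition higher still. The fusion may alter the kinase's absolute melting temperature somewhat, but that offset is shared with the solvent controls. The 40°C transition is therefore very likely the kinase, and an unchanged upper transition, if resolved, gives you a useful internal check.

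The compounds can also do more than bind, since some fluoresce, quench SYPRO Orange or form dye-binding aggregates at 50 µM. Your protein-free wells will reveal much of this, while simple quenching mainly changes a curve's height. Solvent, plastic and the wait on ice are common to all wells. With about 95 compounds moving the midpoint by less than a degree, a general handling effect is a poor explanation for five reproducible shifts of 3–6°C. An individual hit could still be an artefact, so look for a normal starting baseline and a cleanly displaced transition.

You could conclude that those five stabilise the kinase portion of the fusion, most likely by binding its folded state, and are a sound shortlist for enzyme assays. The shifts would not establish inhibition, binding site or selectivity, and their sizes would be only a loose guide to affinity. Nor would the other compounds be proven non-binders. I would go ahead with the order, then take the five into concentration series for both thermal shift and kinase activity. You don't need to remove the tag first.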